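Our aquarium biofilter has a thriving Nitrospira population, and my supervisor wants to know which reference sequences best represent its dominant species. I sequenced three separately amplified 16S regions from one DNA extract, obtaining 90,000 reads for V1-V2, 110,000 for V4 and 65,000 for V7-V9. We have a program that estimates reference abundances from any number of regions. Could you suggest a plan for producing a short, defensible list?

Plan on four whole-community reconstructions, one per region and one using everything. Keep the settings fixed, with a database matched to your primers and read length.

The individual runs matter because the joint fit expects an organism to contribute equally to each region it amplifies. Real PCR is uneven, and the program may account for an excess by invoking relatives that amplify only in that region. Miscalled bases can add further relatives. Despite an average benefit, perhaps four species in ten may be less well resolved jointly than by their best region. Evidence for that fraction is thin, and more regions can help considerably, so test your own taxon.

In every output, find all groups assigned to your species. Give each reference an equal part of its group's frequency, and divide by the species total to get p. Compute exp(−Σ p ln p), which measures how many candidates effectively remain.

Show your supervisor all four scores, with the lowest-scoring list marked as tentative, since this selection rule is unvalidated. Then see whether the other regions' reads support its members.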